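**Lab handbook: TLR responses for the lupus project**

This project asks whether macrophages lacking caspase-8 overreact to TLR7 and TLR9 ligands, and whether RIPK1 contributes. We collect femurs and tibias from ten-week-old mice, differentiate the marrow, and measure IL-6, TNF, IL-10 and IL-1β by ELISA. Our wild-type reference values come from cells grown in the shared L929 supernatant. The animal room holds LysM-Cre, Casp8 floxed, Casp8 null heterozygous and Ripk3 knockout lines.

1. **Breed Casp8 flox/flox LysM-Cre donors, leaving out the null allele.** Use Cre-negative flox/flox littermates as controls. Although flox/null usually improves deletion, here one excision may kill early progenitors that still need caspase-8, selecting cells that escaped Cre. Two floxed copies may delay complete loss.

2. **Grow marrow in 100 ng/mL recombinant M-CSF.** Use DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. The shared supernatant has variable M-CSF and undefined ingredients. Reduce the dose only after comparing both yield and deletion.

3. **Leave necroptosis unblocked during growth.** These cells can develop without rescue. Ripk3 deletion or continuous necrostatin-1 would suppress much of the cytokine phenotype.

4. **Replate on day 6.** Seed 1.75 million cells per well in six-well plates, so that both genotypes start at equal density.

5. **Verify the differentiated cells.** Run deletion PCR and a caspase-8 immunoblot, since escapers can make a healthy monolayer. Compare yield and macrophage markers with controls.

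6. **Stimulate on day 7.** Use 5 µg/mL imiquimod or 5 µg/mL CpG, with 10 ng/mL LPS as a comparator. Give parallel wells 30 µM necrostatin-1 at this point to test RIPK1 dependence.

7. **Collect at 3, 6 and 12 hours.** Assay LDH with the cytokines, because deficient cells die more even at rest. Expect higher IL-6 and TNF, lower IL-10, and IL-1β release without ATP.

8. **Pilot the whole procedure before scaling up.** Experience elsewhere is mixed, and neither the timing explanation nor the high dose has had a direct test. If yield or deletion stays poor, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that responses may change. Z-IETD-FMK is a poor fallback because it does not mimic the knockout's gene expression.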